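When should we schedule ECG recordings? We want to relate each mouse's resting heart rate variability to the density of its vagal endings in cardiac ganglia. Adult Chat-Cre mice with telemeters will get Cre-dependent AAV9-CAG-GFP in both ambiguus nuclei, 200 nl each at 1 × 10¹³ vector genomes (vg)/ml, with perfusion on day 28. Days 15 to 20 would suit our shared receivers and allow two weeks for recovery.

Your schedule assumes that animals get steadily closer to normal after an injection, even though the injected material stays in the center controlling what you measure. Where a treatment can have late effects, waiting out the surgery may just move the recording into a second disturbance.

In your case the label goes among neurons governing heart rate and breathing, both of which shape variability. You could record the start of an illness as a resting trait, and then lose the mouse before getting its anatomy.

Days 15 to 20 fall inside the period, two to three weeks after injection, when AAV in the ventrolateral medulla has been reported to cause sudden toxicity of unknown origin. Take your main ECG before injecting, once the mice have recovered from telemeter implantation. To protect the day-28 histology, dilute the stock tenfold to 1 × 10¹² vg/ml and give 50 nl at each of three sites, 300 µm apart, on the right side. That regimen reportedly avoids the trouble and still labels cardiac ganglia. Try your lot through day 28, with daily health checks and predefined humane endpoints, before booking the cohort.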